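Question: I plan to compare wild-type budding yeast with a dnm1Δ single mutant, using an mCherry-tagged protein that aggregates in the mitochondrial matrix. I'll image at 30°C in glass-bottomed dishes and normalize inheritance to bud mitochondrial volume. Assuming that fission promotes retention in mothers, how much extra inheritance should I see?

Best answer: You're blocking one process and reading only its eventual result, which stays normal if something else steps in. Blood stem cells, for instance, shrug off certain signalling inhibitors in albumin medium, possibly because cytokines there substitute for the signal.

Your substitute is the net that mitochondria form when they fuse without dividing. Aggregates congregate in it, so you may see unchanged or even reduced inheritance, and wrongly reject your hypothesis. Normalizing can't fix an uneven distribution.

Test dnm1Δ fzo1Δ instead, deleting DNM1 first. It stays tubular, so expect slower clustering and more inheritance. Add dnm1Δ mgm1Δ, which probably has a discontinuous matrix and should lose nearly all the remaining clustering. Score 150–300 cells per strain to get your own effect sizes.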